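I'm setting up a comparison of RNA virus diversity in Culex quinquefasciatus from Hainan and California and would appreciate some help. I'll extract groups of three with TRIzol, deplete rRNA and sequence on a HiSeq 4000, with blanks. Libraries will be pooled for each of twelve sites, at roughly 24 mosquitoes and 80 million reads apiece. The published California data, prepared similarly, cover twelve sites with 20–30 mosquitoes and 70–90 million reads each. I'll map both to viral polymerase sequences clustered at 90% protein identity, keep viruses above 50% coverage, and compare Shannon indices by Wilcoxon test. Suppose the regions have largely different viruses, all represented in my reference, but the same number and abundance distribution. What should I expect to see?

Expect similar Shannon indices in Hainan and California, with overlapping site values and most likely a non-significant Wilcoxon test, even though the lists of viruses differ greatly.

Shannon diversity depends on how many viruses there are and how evenly reads are distributed among them. It ignores their identities, so replacing every virus with a different one of equal abundance leaves it unchanged.

Unequal sampling could create a difference if one region had substantially more insects or reads, pushing more rare viruses past your 50% coverage threshold. Here both have twelve sites, and your 24 mosquitoes and 80 million reads sit within California's narrow ranges. The remaining variation should add a little scatter without favouring either region, particularly as rare viruses contribute little to Shannon. Preparation is similar, and your reference covers both sets.

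The regional contrast will appear in composition. A heatmap should show largely separate blocks of viruses, and Bray–Curtis or Jaccard ordination, tested by PERMANOVA, should separate the regions. You would report distinct viromes with comparable within-site diversity.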